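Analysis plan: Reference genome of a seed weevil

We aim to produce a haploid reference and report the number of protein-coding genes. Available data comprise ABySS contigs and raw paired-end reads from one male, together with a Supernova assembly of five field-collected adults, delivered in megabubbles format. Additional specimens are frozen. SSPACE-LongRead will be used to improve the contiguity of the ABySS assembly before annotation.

Scaffolding with the delivered file would probably overstate both genome length and gene number. It contains alternative haplotypes that can enter the scaffolds as separate loci, leaving many or most complete BUSCOs duplicated however clean the contigs were.

We will therefore prepare linked reads from one frozen adult and use one of its two pseudohap2 files as the guide. We will not rely on re-exporting the pool, since that remedy is untested.

Before accepting the guide, we will examine BUSCO duplication, look for half-depth regions, and compare its length in scaffolds of at least 250 bp with a k-mer estimate from the single male. Evidence of leftover alleles will trigger Purge Haplotigs and reassessment.

BUSCO will be run at every stage, including on the annotation with one isoform per locus. For disputed duplicates, we will map reads to the nonredundant assembly and divide their median gene depth by that of single-copy BUSCOs. A ratio near one will indicate artifacts, while a ratio near two will support retaining both copies.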